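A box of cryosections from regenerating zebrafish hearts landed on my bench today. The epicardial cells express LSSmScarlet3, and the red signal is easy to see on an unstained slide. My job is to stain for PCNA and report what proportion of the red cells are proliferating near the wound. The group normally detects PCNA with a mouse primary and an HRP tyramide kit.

Most people would start with the kit and turn its peroxide block down from 3% to 0.3% to spare the reporter. That can still erase LSSmScarlet3 fluorescence in 15 minutes at room temperature, taking my denominator with it. The protein's reputation for stability offers no protection here.

I will leave out the block and detect PCNA with a far-red anti-mouse secondary. My starting conditions are three 5-minute PBS washes, an hour in 5% normal serum with 0.3% Triton X-100, and then the primary.

Should that be too faint, I will try brief tyramide development without blocking, using a slide with no HRP conjugate to judge background. The development buffer contains a little peroxide too, and its safety is unknown. If blocking turns out to be essential, I will photograph the red cells first and register the stained images to them.

On spare slides, I will compare the same cells before and after the whole procedure at fixed settings, beside a buffer-only control. I want the background-subtracted after/before ratio to match that control, with the faint cells still countable.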